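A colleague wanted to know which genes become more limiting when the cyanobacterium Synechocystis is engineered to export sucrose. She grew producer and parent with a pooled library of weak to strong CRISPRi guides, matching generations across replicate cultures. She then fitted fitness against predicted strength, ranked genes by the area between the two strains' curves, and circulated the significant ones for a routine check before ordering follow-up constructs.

Her list may be incomplete. A gene that barely tolerates repression in the parent can become more limiting while producing almost no area, because the strains share a depletion plateau everywhere except among the weakest guides.

She should refit with unconstrained intercepts, keep the flat, depleted genes, and test producer minus parent at zero predicted strength across the whole library. Testing only her current hits would recover nothing. With bootstrap uncertainties and a correction covering both scores, she should circulate the union of the two lists, then verify key additions using individual weak guides.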